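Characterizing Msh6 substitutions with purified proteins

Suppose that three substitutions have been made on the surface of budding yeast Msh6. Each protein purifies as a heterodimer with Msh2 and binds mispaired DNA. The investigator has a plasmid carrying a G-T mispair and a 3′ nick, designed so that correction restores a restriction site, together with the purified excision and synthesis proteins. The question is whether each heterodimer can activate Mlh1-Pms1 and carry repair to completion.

The comparison must be made at more than one salt concentration. A buffer chosen because wild type performs well may be too forgiving, and a mutant can appear fully active at 100 mM KCl yet be defective at 140 mM. Such permissive repair still requires the endonuclease, so a catalytically dead Mlh1-Pms1 control does not detect the problem.

1. For every reaction stage, calculate total salt as Σ(salt concentration of addition × its volume)/reaction volume. Storage buffers can supply tens of millimolar. Bring all tubes being compared to the same total.

2. Begin with 5 nM DNA and about 0.2 nM Exo1. Adjust Exo1 until little repair occurs without Mlh1-Pms1, because an excess can excise the long way around the plasmid.

3. Incubate DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese. Divalent metal is essential here, although the benefit of manganese may vary between preparations. Add the remaining proteins and allow two hours for repair.

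4. Test each mutant alongside wild type at both 100 and 140 mM total KCl. If wild type declines, try intermediate values and adopt the highest that leaves it unimpaired.

5. At exactly the same totals, run thirty-minute nicking reactions lacking Exo1, RPA and polymerase. Probe the nicked strand after denaturing electrophoresis. This assay can expose partial defects that prolonged repair understates.

6. From at least three experiments, calculate (mutant − background)/(wild type − background), and state the salt beside every value. A ratio that decreases with increasing salt identifies a salt-sensitive defect.

The evidence for masking is narrow, and 140 mM should be treated as a starting point to check by titration. Moreover, salt cannot be relied on to reveal the loss of a function that the assay does not require, such as sliding clamp formation. Apparent proficiency therefore needs genetic confirmation.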